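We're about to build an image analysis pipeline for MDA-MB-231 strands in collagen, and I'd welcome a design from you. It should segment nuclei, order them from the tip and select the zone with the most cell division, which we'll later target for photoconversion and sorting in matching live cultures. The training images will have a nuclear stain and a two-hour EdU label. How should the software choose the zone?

Add a phospho-histone H3 channel before collecting the training images, because the marker will decide which cells you end up sorting. In these strands, EdU labeling concentrates among followers, but cells drift tipward during G2 and leaders divide most often. Software that picks the EdU peak would accurately select the zone of DNA synthesis and send your photoconversion to the wrong end.

Have the pipeline rank up to eight nuclei from each tip, pooling ranks 5–8. It should classify each nucleus separately for EdU (S) and phospho-histone H3 (M), then report both positive fractions and M/S at every rank. Pool counts across strands within each preparation, since most individual strands will contain no mitosis.

This mismatch is not a uniform finding across labs, so run the comparison on several independent preparations before fixing the selection rule. If the profiles match, the EdU peak is a reasonable guide. If M/S rises tipward, have the software select the zone by its phospho-histone H3-positive fraction, and photoconvert there.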